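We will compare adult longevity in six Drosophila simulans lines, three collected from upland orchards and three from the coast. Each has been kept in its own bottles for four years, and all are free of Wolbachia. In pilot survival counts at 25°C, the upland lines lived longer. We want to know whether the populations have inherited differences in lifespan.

Viral status will be settled first. Separately kept lines can carry different symptomless infections, notably the fecally transmitted Nora virus, and a common diet does not equalize them. If infection removes a quarter of coastal lifespan, unaffected upland flies appear to live a third longer.

1. We will screen all six lines by RT-qPCR for Nora, Drosophila A, C, and sigma viruses, using adults at least three weeks old, positive controls, and a simulans reference gene.
2. If any line is positive, embryos from all will receive three minutes in 3% bleach and two one-minute distilled water rinses. This cannot remove sigma virus, which travels inside eggs.
3. Bacteria will return from fresh food, never from untested flies' feces.
4. We will allow at least two generations and retest before collection. Because clean lines get reinfected, we will handle them separately and retest each cohort's aged flies.

Medians from three independent cohorts will enter an ANOVA, with lines nested within origin and comparisons corrected for multiplicity. Evidence on Nora's lifespan cost is limited and comes from D. melanogaster, so we will check whether cleaning narrows our own gap before calling it inherited.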